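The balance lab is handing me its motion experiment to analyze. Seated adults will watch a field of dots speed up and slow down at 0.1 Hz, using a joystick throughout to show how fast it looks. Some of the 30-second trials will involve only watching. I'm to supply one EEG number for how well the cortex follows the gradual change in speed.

Most people would total the harmonics. But ongoing rating adds weak ones with a 0.1 Hz tone, which is reason to check the dots.

First I'll strip transients from all trials. I'll subtract the 0.5-second running mean, then restore a copy of it passed through a 2-second median and a Gaussian 1 second wide at half maximum. My number will be trial-averaged log power at 0.1 Hz alone, less the flanking bins' mean, taken from watching trials if the conditions differ there. Any harmonics that need the joystick will go in a separate column.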